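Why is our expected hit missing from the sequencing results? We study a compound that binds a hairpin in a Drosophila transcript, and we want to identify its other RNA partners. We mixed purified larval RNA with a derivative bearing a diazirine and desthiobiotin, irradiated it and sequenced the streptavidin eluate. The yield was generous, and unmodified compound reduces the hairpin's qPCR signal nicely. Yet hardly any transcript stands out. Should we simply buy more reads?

Flat profiles like this can arise when desthiobiotin or its linker loosely contacts many RNAs and light locks those contacts in. Your hairpin can remain competable while disappearing into that background, which extra reads will not remove. Remake the probe with a compact alkyne, irradiate, and then attach desthiobiotin azide by copper-catalysed click chemistry, accepting roughly 50% loss. Sequence against an otherwise identical probe lacking the ligand. Support for this explanation is limited to one bacterial system, so test it: a tagged, ligand-free version of your old probe would also pull down substantial RNA.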